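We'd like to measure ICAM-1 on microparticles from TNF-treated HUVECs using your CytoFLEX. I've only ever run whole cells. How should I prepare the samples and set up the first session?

I'd start with a small pilot comparing untreated and TNF-treated cells, using violet side scatter for detection.

- Treat one T75 per condition overnight, with or without 10 ng/ml TNF, in medium containing vesicle-depleted serum. Include an ICAM-1 knockout or negative line, since resting HUVECs express some. Stain the cells too, to confirm induction and check the negative line.
- Spin the medium at 300 × g for 5 minutes, then 2,000 × g for 15 minutes. Pellet microparticles at 20,000 × g for 30 minutes and resuspend in 100 µl of 0.1 µm filtered PBS.
- Spin your PE or APC anti-ICAM-1 at 17,000 × g for 10 minutes to remove aggregates. Stain 20 µl aliquots for 30 minutes in the dark, titrating around 0.5 to 5 µg/ml, then dilute at least 25-fold.
- Configure violet side scatter with the 405/10 filter, flush until background is stable, and trigger on its height signal just above the noise. Use log axes and 10 µl/min. Check with 100 to 900 nm beads, remembering that polystyrene scatters much more than equally sized vesicles.
- Run buffer, antibody alone, unstained sample, an isotype control and stained sample with 0.1% Triton X-100, which should remove vesicle events.
- Set the positive gate using equal amounts of the negative line's microparticles, prepared and stained identically. Antibodies can stain microparticles above isotype even when the antigen is absent.

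The main trap after whole cells is several particles registering as one. Run twofold dilutions and work where counts halve while fluorescence stays steady. Record two minutes per tube and report positive events per million producing cells.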